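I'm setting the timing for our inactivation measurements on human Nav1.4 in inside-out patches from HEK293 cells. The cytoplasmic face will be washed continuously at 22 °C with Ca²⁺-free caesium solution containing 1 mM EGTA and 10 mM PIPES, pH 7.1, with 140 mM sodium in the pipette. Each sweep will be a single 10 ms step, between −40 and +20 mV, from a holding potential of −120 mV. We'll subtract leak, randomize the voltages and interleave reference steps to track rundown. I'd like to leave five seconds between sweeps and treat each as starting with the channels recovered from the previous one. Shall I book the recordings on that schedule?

At −120 mV and 22 °C, Nav1.4 recovers from fast inactivation with a time constant of a few milliseconds or less. Five seconds allows on the order of a thousand time constants, so any appreciable memory of the previous sweep would have to come from a much slower process.

Steady reference currents could, in principle, conceal such a process if a fixed fraction of channels settled into a long-lived unavailable state early in the recording. Slow inactivation is the obvious candidate, but substantial entry requires depolarizations of hundreds of milliseconds to seconds, or rapid trains. A single 10 ms step every five seconds leaves the membrane depolarized for only 0.2% of the time, and the strongly negative holding potential favours recovery of the small fraction that enters. A slowly dissociating blocker could also carry occupancy between sweeps, but the stated solutions supply none. Caesium, EGTA and PIPES are not expected to produce persistent use-dependent block, and continuous washing removes soluble cytoplasmic factors. The calcium-free, chelated solution likewise leaves little scope for calcium-dependent modulation to accumulate.

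Declining currents, conversely, could resemble incomplete recovery even with an ample interval. Excised patches can lose channels, and sodium channel inactivation often drifts towards more negative voltages after excision. Those changes follow the age of the patch, however, and a longer wait would only allow more drift per data set. The holding potential gives a useful margin against the shift, the interleaved references will reveal loss of current, and randomization keeps drift from being systematically assigned to particular voltages. Sodium entering during a step is also unlikely to influence the next, because the currents are small and the cytoplasmic face is open to flowing solution.

The interval is generous for these brief pulses, and nothing in the preparation suggests a process that would outlast it to a meaningful degree. Book the recordings with five seconds between sweeps as planned.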